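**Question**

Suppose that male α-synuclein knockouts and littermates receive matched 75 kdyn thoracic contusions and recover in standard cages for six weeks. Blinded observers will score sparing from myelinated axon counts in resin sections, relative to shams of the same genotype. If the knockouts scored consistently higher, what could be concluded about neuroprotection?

**Model answer**

A deletion with several effects is being judged by one score, which can mislead if the deletion also alters the process generating that score. This happens with locomotion. Injured knockouts can sit about two Basso Mouse Scale points below controls despite better axon sparing, probably through weak dopamine drive. Stepping comparisons therefore call for scoring both genotypes before and 15 minutes after a D1/D5 agonist.

That distortion requires a living animal to produce the signal. These scores come from fixed tissue, where an axon is counted however strongly it was driven, and the shams account for starting numbers.

Read the result in the usual way, with no drug challenge. Lifelong loss of α-synuclein improves myelinated axon sparing in these males.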